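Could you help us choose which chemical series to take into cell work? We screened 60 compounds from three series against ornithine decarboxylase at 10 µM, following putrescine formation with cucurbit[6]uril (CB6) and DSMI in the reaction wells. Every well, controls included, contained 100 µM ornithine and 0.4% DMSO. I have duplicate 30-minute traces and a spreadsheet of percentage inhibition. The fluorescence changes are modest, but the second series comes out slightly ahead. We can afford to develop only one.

The usual approach would be to rank the series by inhibition relative to vehicle, but your vehicle has probably removed most of the measurable response. DMSO competes with DSMI for CB6. The remaining signal is roughly 1/(1 + DMSO%/0.056), or about an eighth at 0.4%. Matched controls suffer the same loss, so your percentages are ratios of small changes and the apparent lead may be noise. I would remeasure before committing.

First, titrate DMSO from zero to 0.4% against the complex and against dye alone. At each level, subtract fluorescence with saturating putrescine from fluorescence without it to get your window. Expect a solvent limit near 0.005%, but trust your own titration, because that figure is thinly supported and varies with conditions. Use dilute buffer, such as 10 mM Tris, if it holds the pH.

Next comes the essential change. Run the reactions without reporter, dilute timed aliquots into CB6/DSMI and read promptly. You need at least 0.4/0.005, or 80-fold, which is 2.5 µL in a final 200 µL. Any compounds that dissolve in water could instead be followed continuously from aqueous stocks.

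Before rerunning all 60, check sensitivity. Your ornithine can yield at most 1.25 µM putrescine after dilution. Use standards with matched substrate and solvent to choose the enzyme amount and sampling times. Raise ornithine cautiously, since that would penalise a competitive series. If sensitivity remains inadequate, consider derivatising putrescine with the fluorogenic reagent DAB.

Then confirm that enzyme-free vehicle wells are nearly as bright as solvent-free wells and respond similarly to a putrescine spike. Test every compound without enzyme too, because a shared scaffold that binds CB6 could distort an entire series.

Finally, recalculate inhibition from product formation rates and obtain dose-response curves for the best members of each series under identical conditions. Choose your series from those potencies, together with solubility.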